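Mice carrying human antibody receptors are meant to reveal whether human antibodies protect against tuberculosis. Yet even untreated, they can have fewer lung bacteria than ordinary mice at two weeks, for unknown reasons. Borrowing the customary two-week endpoint may leave a good antibody little room to show protection.

Cultured cells are used to study how chemotherapy breaks down ribosomal RNA. An unnoticed Mycoplasma infection can turn the usual smear of fragments into sharp bands, by an unknown route, and the investigator credits the drug with triggering precise cleavage.

In both, a property of the starting material is read as a result of the treatment.

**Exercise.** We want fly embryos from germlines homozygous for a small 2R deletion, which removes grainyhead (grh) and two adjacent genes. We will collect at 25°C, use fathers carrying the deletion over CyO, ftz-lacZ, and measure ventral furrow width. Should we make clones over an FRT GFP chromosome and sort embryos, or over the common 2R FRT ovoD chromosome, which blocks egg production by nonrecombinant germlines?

**Solution.** The second route trusts a ready-made stock to contribute nothing except selection, so any other contribution will be blamed on the experiment. Here ovoD corresponds to the mice or cells, and the deletion to the treatment. This chromosome is lethal over grh alleles, probably because its transgene disrupts grh. A deletion of grh should behave likewise, leaving no mothers and perhaps seeming dominantly harmful. Waiting longer or curing an infection has no equivalent here, so the chromosome must be replaced.

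Choose GFP, on the same arm and FRT as the deletion. Heat-shock hsFLP-bearing larvae at 37°C for one to two hours on two consecutive days. Mate deletion/GFP daughters to males without GFP, and pick nonfluorescent embryos before fixation, measuring the yield in a pilot. Because ftz-lacZ may go undetected without maternal grh, call stripeless embryos zygotic mutants only if about half the embryos stain.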